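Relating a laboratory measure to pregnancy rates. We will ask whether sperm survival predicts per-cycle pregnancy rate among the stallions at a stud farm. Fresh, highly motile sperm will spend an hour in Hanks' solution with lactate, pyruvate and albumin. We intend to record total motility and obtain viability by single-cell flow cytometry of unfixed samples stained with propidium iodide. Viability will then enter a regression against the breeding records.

The predictor will be verified before modeling. For motile stallion sperm in this medium, live staining places viability approximately 20–30 points under motility, so the regression would inherit an undercount of living cells.

We will compare both measures on a vigorous control. If viability is clearly lower, all samples will receive fixable viability dye, 2% paraformaldehyde, a wash, 10 minutes in 1% Triton X, another wash and Accumax dissociation solution. This reduces the discrepancy to a few points or less. After rechecking against motility, we will fit the model using those values.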